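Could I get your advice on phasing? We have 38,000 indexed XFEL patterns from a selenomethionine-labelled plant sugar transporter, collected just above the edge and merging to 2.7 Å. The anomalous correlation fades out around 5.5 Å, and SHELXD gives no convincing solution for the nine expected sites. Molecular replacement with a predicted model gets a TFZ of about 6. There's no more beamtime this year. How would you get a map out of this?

I'd try MR-SAD, since even a marginal model can locate seleniums that SHELXD misses.

1. Refine the detector geometry, resolve any indexing ambiguity and remerge with Friedel pairs separate, comparing anomalous correlation with and without partiality correction.
2. Trim low-confidence residues and rerun Phaser in all plausible space groups. Transporters change conformation, so try inward-facing and outward-facing models, then separate helical bundles.
3. Run Phaser MR-SAD on each promising placement. Anomalous peaks above about 4 to 5 sigma near several methionines are your best evidence that it's right.
4. Apply density modification, averaging any multiple copies, then rebuild with CRANK2 or AutoBuild, using the seleniums to fix the register.

If nothing emerges, try ARCIMBOLDO_SHREDDER, or 10,000 or more SHELXD trials at cutoffs from 5 to 6 Å, seeking five to nine sites.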